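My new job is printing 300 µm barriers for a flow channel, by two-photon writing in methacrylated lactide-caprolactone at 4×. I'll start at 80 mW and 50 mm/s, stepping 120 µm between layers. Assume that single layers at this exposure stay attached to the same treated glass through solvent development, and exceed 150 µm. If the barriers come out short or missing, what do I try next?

Poor adhesion to the glass would be most people's guess, but the single layers stay put.

What the barriers add is seams. When parts endure a treatment separately and fail together, I should question how they meet, since touching needn't mean bonding. My layers probably meet through lightly crosslinked voxel ends that yield in the solvent. I'd be tempted to read that as underexposure and waste days increasing the dose.

In this system, extra power makes stacks taller without making them sound, and my 50 mm/s permits no wider a step than 200 mm/s does. Single layers exaggerate the permissible step about fivefold, so I'll reduce the step first. I'll develop 300 µm blocks written at 10, 20, 30 µm and onwards to 100 µm, and check their profiles. I expect the largest reliable step to be near 30 µm. Once I have it, I'll try 150 mm/s to win back time.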